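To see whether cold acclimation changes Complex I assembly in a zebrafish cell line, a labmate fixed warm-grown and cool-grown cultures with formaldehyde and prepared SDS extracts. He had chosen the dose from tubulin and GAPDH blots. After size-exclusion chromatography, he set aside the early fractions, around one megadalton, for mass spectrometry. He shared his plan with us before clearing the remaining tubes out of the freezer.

He should keep those tubes, which may contain most of his Complex I protein. His blots establish crosslinking only in the cytosol. Complex I projects into the mitochondrial matrix and can dissociate in SDS even after strong fixation. That expectation comes from limited human-cell evidence and needs checking in fish.

He should blot early and late fractions for several subunits, then do the same with native extracts from both temperatures. If subunits elute together at large size natively but as monomers after fixation, crosslinking probably fell short, and he should compare assembly using the native samples.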